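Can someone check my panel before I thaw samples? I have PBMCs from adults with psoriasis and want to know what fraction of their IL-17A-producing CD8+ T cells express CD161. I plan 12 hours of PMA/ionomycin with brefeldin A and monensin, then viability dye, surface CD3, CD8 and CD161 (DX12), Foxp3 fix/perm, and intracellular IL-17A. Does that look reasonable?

Best answer: Move CD161 into your intracellular mix. PMA/ionomycin sharply lowers surface CD161, apparently by internalization, so your plan would score some CD161+ producers as negative. DX12 still binds after Foxp3 fix/perm and recovers at least part of that signal.

After permeabilizing and blocking Fc receptors, add DX12 with anti-IL-17A in permeabilization buffer for 30 minutes at 4°C, then wash twice. Within CD8+ T cells, divide CD161+ IL-17A+ events by all IL-17A+ events, and label this surface plus intracellular CD161. Evidence is limited, so compare both staining orders on spare stimulated and unstimulated cells.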